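**Isolating tonoplast from Salicornia shoots**

When Salicornia bigelovii shoot microsomes are spun overnight on a continuous sucrose gradient, tonoplast bands well inside the gradient, at an estimated 1.12 g/mL, or 26–31% sucrose. Expect this whether the plants grow without added salt or at seawater salinity. A conventional light cut above a 22% sucrose step, about 1.09 g/mL, therefore risks discarding much of the membrane you want, although the size of any loss isn't established.

High membrane protein content is one possible explanation. Another is that sucrose enters the vesicles during homogenization or the long spin, in which case they could band differently in another protocol. Locating the tonoplast with markers works either way.

Here is one way to do it.

1. Match the homogenization buffer to shoot sap osmolality with sucrose, and pellet microsomes at 100,000 × g as usual.
2. Layer them on a continuous 20–45% sucrose gradient and spin at 100,000 × g for 14 hours at 4°C.
3. Collect twelve 2 mL fractions and measure their densities by refractometry.
4. Immunoblot each for tonoplast (V-ATPase), plasma membrane (H⁺-ATPase) and thylakoid (PsbA). Tonoplast has a distinct profile, although its fractions are enriched rather than pure.

Loading equal protein shows only enrichment, so also calculate each fraction's share of the total V-ATPase to judge recovery. For transport assays, omit carbonate washes and urea, because you need sealed, active vesicles.

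A conventional light cut is still right wherever markers have shown good recovery and purity with the same material and protocol. Dense banding isn't established for roots, other halophytes or short spins. In those cases, run one aliquot on your usual 22% step and assay V-ATPase and contaminant markers in equal proportions of the upper band, the layer below and the pellet. Keep your method if the upper band holds most of the V-ATPase with little contamination, and otherwise run the continuous gradient.

If you need a step gradient for dense tonoplast, check recovery and contaminant markers in every band and the pellet before relying on it. The first thing to try is a pair of steps bracketing your measured peak, such as 22–24% over 32–34% sucrose for a peak near 26–31%, spun at 100,000 × g for two to three hours. Collect the interface between them.

For S. bigelovii shoots, start with a continuous gradient, locate the V-ATPase peak, and pool those fractions.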